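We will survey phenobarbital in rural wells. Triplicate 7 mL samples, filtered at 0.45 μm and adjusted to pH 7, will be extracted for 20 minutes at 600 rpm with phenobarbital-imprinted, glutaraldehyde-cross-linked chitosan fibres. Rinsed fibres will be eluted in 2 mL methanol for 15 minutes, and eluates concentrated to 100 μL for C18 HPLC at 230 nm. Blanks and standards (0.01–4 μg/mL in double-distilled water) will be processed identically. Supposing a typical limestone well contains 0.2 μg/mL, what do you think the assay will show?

The standards are in distilled water, whereas limestone water carries a few millimolar calcium and bicarbonate. To bias the result, these would have to alter uptake or overlap the peak. Small hydrated ions are poor competitors for sites shaped around phenobarbital, and this is far too little salt for appreciable salting out. Adjusting to pH 7 deals with the main effect of alkalinity, which is on the drug's ionisation. Rinsing removes most salts, residual nitrate elutes near the solvent front, and such groundwater usually contains little organic matter.

The assay should therefore show a clear phenobarbital peak corresponding to about 0.2 μg/mL, twenty times the lowest standard and comfortably within the calibrated range.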